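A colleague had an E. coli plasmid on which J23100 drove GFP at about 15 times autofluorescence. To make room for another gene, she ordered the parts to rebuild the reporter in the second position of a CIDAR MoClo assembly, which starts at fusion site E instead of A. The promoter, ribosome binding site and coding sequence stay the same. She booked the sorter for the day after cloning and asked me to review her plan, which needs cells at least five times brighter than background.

Most people would confirm the parts by sequencing and assume the brightness carries over. However, RNA polymerase also grips DNA upstream of the -35 box, and with such a short promoter that DNA includes the four-base scar. J23100 is roughly twelve times weaker behind E than behind A.

A signal at B times autofluorescence becomes 1 + (B - 1)/f after an f-fold drop. She should expect 1 + 14/12, or about twice background, so the sort should wait.

The easiest remedy is to leave the reporter behind A. If it must move, a spacer designed to be neutral is a gamble, since it too can alter expression. She should insert 36 random bases between scar and promoter in the E construct, measure about two 96-well plates of clones by flow cytometry, and choose those whose geometric means match her original plasmid. After retesting and sequencing, she should keep spacer and promoter together as one part. Polymerase can reach past the spacer, so the finished plasmid needs measuring too.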